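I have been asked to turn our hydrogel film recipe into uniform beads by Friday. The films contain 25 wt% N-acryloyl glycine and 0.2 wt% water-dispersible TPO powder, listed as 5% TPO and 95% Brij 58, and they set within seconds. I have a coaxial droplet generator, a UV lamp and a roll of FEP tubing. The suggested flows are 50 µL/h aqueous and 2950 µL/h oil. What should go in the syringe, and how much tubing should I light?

My first thought is to copy the film recipe, but that would put 0.19 wt% surfactant into the droplets. Lowering the interfacial tension γ raises the outer capillary number, μU/γ, where μ and U are the oil's viscosity and velocity. That pushes dripping toward jetting, and even 0.1 wt% powder can ruin uniformity. A film never has to pinch off, so it could not warn me. I need the least powder that gels.

1. I will keep the monomer at 25 wt%, since dilution can stretch gelation from seconds to minutes. I will work near pH 3 and omit calcium, because higher pH slows gelation and calcium encourages satellites.

2. I will lower the powder in tenfold steps on the photorheometer and take the lowest reliable loading. If it is booked, I will start at 0.001 wt% whole powder. That means dispersing 10 mg in 10 g of water and using 10 mg of this stock per gram of aqueous phase. Comparing initiator with dissolved oxygen makes this look hopeless, but concentrated monomer can cure at this loading given time.

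3. I need at least ten times the film gel time, starting near 20 minutes. Illuminated volume equals total flow times residence time, so 3.0 mL/h requires 1.0 mL of lit tubing.

4. I will adjust the flows until the nozzle drips steadily, then recalculate the exposure.

5. I will size about 100 beads in oil, aiming for a coefficient of variation below 10%, and check conversion by FTIR. Debris or turbidity calls for longer exposure first. Small, uneven beads call for less powder or flow. Fused beads suggest that drops merged before setting.

These starting values come from one device without added crosslinker. The surfactant's role is inferred and the upper safe loading is unknown, so if our lamp proves too weak and I must add powder, I will measure sizes again after each increase.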